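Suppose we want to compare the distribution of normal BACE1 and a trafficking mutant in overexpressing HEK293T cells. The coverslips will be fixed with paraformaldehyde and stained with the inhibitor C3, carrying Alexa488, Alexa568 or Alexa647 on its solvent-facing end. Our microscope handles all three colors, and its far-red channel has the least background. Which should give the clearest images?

Start from what a pixel records:

Intensity = b × N × θ + background.

Here b is the brightness per dye, N is the number of accessible enzymes, and θ is the fraction occupied. For simple equilibrium binding at free probe concentration L, before washing,

θ = L / (L + Kd).

Choosing by background assumes that Kd is the same for every dye. On C3 it is not: the Alexa488 and Alexa568 conjugates exceed the Alexa647 conjugate in potency by over 100-fold. To see the scale, set L equal to a tight probe's Kd. That probe fills half the sites, while one a hundred times weaker fills about 1%. Hence each new conjugate should be measured against its parent in one assay.

The equation does not predict the effect of fixation, so new conjugates also need testing in the intended preparation. For reasons still unidentified, Alexa647-C3 stains live overexpressing cells but not fixed ones, while the other two stain both.

For these coverslips, fix with 4% paraformaldehyde for 15 minutes, wash three times in PBS, and begin with 100 nM Alexa488-C3 for 15 minutes at room temperature.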